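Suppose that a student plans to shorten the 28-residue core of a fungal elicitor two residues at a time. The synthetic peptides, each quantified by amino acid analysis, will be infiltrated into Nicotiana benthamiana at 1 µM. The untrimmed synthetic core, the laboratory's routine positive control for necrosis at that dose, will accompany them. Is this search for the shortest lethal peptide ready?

Unequal peptide content in the powders could distort the comparison, but amino acid analysis corrects for it.

The design does resemble a risky one, in which fragments are judged outside their parent molecule. Isolation itself can remove an activity, perhaps by affecting stability or conformation. Some elicitor segments trigger only reactive oxygen species as free peptides, yet kill as His-tagged maltose-binding protein fusions, making peptide negatives misleading.

Shorter pieces might still kill only on a carrier, but the aim here is the shortest lethal free peptide, so what matters is whether the starting core kills without one. This core serves as a necrosis control in its free form, so peptides are suitable for mapping it. The student should proceed, score on days two to five in three independent experiments, and report the shortest free peptide that kills at 1 µM.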